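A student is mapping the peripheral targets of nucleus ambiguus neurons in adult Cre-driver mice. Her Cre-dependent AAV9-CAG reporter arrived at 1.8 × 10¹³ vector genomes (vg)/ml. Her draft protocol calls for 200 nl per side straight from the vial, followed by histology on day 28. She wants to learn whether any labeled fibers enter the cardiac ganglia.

**Question 1. Which part of her draft most needs changing, and why?**

She should lower the dose. Abrupt toxicity has been reported two to three weeks after AAV delivery to the mouse ventrolateral medulla, which is ahead of her collection date. Smooth recovery from surgery does not exclude it. The mechanism is unknown, although local circuits control breathing, swallowing and blood pressure.

**Question 2. How should she prepare and deliver the vector?**

She should dilute it tenfold, mixing 2 µl with 18 µl of cold sterile PBS to reach 1.8 × 10¹² vg/ml. Because cardiac neurons are scattered along the nucleus, she should make three 50 nl injections roughly 300 µm apart from front to back, leaving the pipette in place for five minutes each time. The right side alone is enough.

Dose in vg equals titer in vg/ml × volume in nl × 10⁻⁶. She will deliver 9 × 10⁷ vg per site and 2.7 × 10⁸ altogether, whereas her draft specified 3.6 × 10⁹ per side.

**Question 3. How can she tell that the new dose is tolerated and sufficient?**

The warning rests on practical experience without a dose-response curve, so she should first take pilot mice through day 28. She should define humane endpoints beforehand, record weight, breathing and activity daily, especially from week two, and cut the dose if animals deteriorate late.

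After perfusion, she should immunostain sections for the reporter and the ganglion marker PGP9.5, quenching autofluorescence with 0.1% Sudan Black. Weak signal calls for better detection first. Expression should appear in ChAT-positive ambiguus neurons and be absent from Cre-negative mice and from the dorsal motor nucleus of the vagus, which also supplies the heart. If her line shows no projection, Chat-Cre mice provide the positive control.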